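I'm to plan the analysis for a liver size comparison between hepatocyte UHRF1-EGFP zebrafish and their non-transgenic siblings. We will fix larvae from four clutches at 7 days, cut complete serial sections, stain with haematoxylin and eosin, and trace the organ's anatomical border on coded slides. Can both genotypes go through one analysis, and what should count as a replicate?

Observer bias is the obvious worry with hand tracing, but the slides will be coded.

I pause instead at measuring damaged tissue after staining it. If recognition requires a product of healthy cells, injury can pass for absence. Whole-mount streptavidin fails that way in these fish: by day 7 the transgenic liver is still there but no longer stains, probably because hepatocyte functions are lost.

That error needs an outline drawn from a functional marker. Mine will come from tissue architecture, and a hepatocyte that has lost its biotin still occupies its place in a section.

One analysis will do, then. For both genotypes I'll sum the traced areas and multiply by section spacing, giving one volume per larva. Larvae will be the replicates, with clutch as a blocking factor.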